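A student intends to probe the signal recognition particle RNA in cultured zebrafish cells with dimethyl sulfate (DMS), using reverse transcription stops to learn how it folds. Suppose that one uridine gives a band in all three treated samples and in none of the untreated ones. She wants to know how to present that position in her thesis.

**Should she delete the band or call it unusual folding?**
She should do neither yet. Such stops often coincide with pseudouridines in human telomerase RNA overexpressed in HEK293 cells. Results differ between labs, so her fish RNA needs testing.

**How can she test it?**
She should treat DMS-free RNA with the carbodiimide CMCT, strip with alkali, and extend a primer. A stop indicates probable pseudouridine if no-CMCT RNA and a CMCT-treated unmodified transcript both lack it.

**What should she write meanwhile?**
She should report a possible pseudouridine and postpone any structural claim.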